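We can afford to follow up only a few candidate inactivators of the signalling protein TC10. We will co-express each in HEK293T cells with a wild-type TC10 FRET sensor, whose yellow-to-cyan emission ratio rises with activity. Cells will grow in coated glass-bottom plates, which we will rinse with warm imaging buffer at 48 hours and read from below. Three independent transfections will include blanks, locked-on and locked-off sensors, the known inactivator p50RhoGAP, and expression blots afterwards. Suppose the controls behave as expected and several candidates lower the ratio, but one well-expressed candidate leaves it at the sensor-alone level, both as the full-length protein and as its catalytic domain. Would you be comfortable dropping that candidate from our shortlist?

An unchanged ratio could hide a real inactivator if the sensor had no room to fall. TC10 keeps cycling between its GTP and GDP states, and replacing medium with buffer could reduce the signals that load it. However, p50RhoGAP and several candidates lower the ratio under the same conditions, so there is clearly active sensor available and a decrease is detectable.

The cells also have 48 hours to respond to what you express. An inactivator of Rho family proteins can make them round up and loosen, so your rinse might remove the strongest expressers and leave unaffected cells behind. But the coating limits that loss, your blots come after the rinse and show plenty of candidate, and co-transfected cells generally take up both plasmids. Losing some cells also reduces yellow and cyan together, leaving the blank-corrected ratio largely intact. Cells might instead compensate by activating more TC10, but that would have to cancel both constructs almost exactly, across three transfections, while failing to mask your other hits. That seems unlikely.

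Next, the protein itself might be folded into an inhibited state or held away from the membranes where TC10 sits. This would be a serious objection if you had tested only the full-length form. The isolated catalytic domain removes most such regulation, and when abundant in the cytosol it can reach the cytoplasmic face of those membranes by diffusion. A strict need for a missing partner or modification remains possible, but nothing here points to one.

Could an optical effect conceal a decrease? Scattering or background fluorescence would need to offset it by just the right amount for two different constructs. With medium rinsed away, blanks included and the locked sensors behaving properly, I would dismiss that too.

Yes, I would be comfortable dropping it. I am fairly confident that it has little activity towards TC10 in these cells, which is enough for a shortlist decision, so spend your follow-up effort on the candidates that lowered the ratio.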